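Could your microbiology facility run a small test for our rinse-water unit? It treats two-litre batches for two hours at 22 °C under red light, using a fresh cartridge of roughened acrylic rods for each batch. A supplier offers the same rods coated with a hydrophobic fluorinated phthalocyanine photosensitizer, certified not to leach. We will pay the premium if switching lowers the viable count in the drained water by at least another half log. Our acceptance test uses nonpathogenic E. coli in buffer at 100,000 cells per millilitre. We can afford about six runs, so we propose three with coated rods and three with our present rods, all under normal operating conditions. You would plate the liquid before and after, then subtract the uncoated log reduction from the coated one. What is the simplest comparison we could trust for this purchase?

The purchase depends on whether swapping cartridges lowers the viable count in the drained water, so each possible complication matters only if it distorts that difference.

A hydrophobic coating on roughened rods could capture bacteria as well as kill them through singlet oxygen. A dark control would help separate those effects, but both remove viable cells from the water. Captured cells cannot accumulate and escape into later batches, because every batch gets a fresh cartridge. Dark runs would therefore use up replicates without changing the decision.

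The coating also absorbs red light, and could alter warming or wetting of the rods. Those effects would occur in service too, so they properly count as part of the product's performance. Losses to vessel walls, bare acrylic, illumination or two hours in buffer are represented by the present rods.

Dissolved photosensitizer could exaggerate the benefit by continuing to kill in samples or on plates. The non-leaching certification addresses that, and singlet oxygen is too short-lived to travel with the sample. Buffer may flatter performance compared with water rich in organic matter, but it is the stated acceptance condition.

The counting range is adequate. Plating 0.1 mL of the starting suspension undiluted would deliver 100,000 × 0.1 = 10,000 cells, so even a hundredfold reduction leaves 10,000 ÷ 100 = 100 colonies. Ordinary serial dilutions will cover smaller reductions.

The proposed comparison is the right one: three coated and three uncoated runs under normal operation, subtracting the uncoated log reduction from the coated one. Run them as three pairs, each sharing one inoculum, with the order alternated, and pay the premium if the mean difference reaches half a log with the pairs in reasonable agreement. Confidence in the design is high, although the coating's benefit cannot be predicted from these facts. Three pairs should reveal a clear success or failure, while a result very near half a log will remain uncertain.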